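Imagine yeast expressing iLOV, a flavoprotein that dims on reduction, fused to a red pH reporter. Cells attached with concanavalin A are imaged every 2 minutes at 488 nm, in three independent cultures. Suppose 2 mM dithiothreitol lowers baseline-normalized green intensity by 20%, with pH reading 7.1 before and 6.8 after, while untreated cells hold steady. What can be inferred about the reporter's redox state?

The green fluorescence of iLOV comes from its bound flavin mononucleotide, which is bright when oxidized and nearly dark at this excitation wavelength when reduced. With the amount of protein effectively constant over a short recording, intensity tracks the oxidized fraction. The steady untreated cells show that bleaching and focus drift are not producing the decline.

The accompanying acidification deserves a moment's thought, because many green proteins dim as pH falls. In GFP derivatives, that happens because the chromophore becomes protonated, often with a pKa of around 6 to 7. Oxidized flavin has no such transition near neutrality, and iLOV's brightness is nearly flat across this range. To account for the result, it would need to lose a fifth of its fluorescence between pH 7.1 and 6.8, whereas substantial direct dimming requires much more acidic conditions. The measured shift is too small to explain the signal.

We can therefore infer that the reporter became more reduced after dithiothreitol was added. If the reduced form is essentially dark and background has been subtracted, roughly one fifth of the iLOV that was oxidized at baseline is now reduced. This is a relative change, and expressing it as an absolute oxidized fraction or in millivolts would take calibration at the relevant pH. The direction is clear without that, and it is the one expected from adding a reductant.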